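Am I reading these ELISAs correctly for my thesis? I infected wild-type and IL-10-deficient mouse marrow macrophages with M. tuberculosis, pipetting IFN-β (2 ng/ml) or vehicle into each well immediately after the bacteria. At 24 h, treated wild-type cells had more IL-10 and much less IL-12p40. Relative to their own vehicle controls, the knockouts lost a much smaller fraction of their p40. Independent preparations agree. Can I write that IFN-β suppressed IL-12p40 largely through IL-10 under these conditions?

The direction of IFN-β's effect on IL-12p40 depends on when macrophages receive it relative to infection. Cells exposed 8–12 h beforehand can make more p40 even though their IL-10 also rises. With that sort of schedule, reasoning straight from higher IL-10 to lower IL-12 would mislead you.

You added the cytokine immediately after the bacteria, so your cells had no pretreatment. This is the schedule on which IL-10-mediated suppression is expected, and your interpretation stands. You do not need a timing series to support that sentence.

Carry on with the comparison you have made. Within each preparation and genotype, calculate fractional suppression as 1 − (treated/vehicle). Compare the genotypes across independent preparations and report the uncertainty. Proportions are appropriate because cells lacking IL-10 start from a higher p40 baseline.

Much weaker suppression in the knockouts supports your word "largely", and the remaining loss suggests an IL-10-independent contribution. State the dose, the addition at infection and the 24 h harvest in the legend, and write it up.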